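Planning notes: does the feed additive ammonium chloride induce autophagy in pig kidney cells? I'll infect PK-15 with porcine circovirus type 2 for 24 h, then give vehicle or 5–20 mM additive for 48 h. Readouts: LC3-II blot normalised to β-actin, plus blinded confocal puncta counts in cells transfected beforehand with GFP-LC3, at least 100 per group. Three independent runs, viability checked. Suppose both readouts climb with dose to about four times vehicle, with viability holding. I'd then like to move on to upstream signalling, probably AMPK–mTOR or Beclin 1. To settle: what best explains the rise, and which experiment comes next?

Both of your readouts measure a pool of LC3 set by formation and lysosomal removal, and ammonium chloride acts directly on removal. With a pKa near 9.2, roughly 1–2% is free ammonia in the medium, or about 0.1–0.3 mM at your doses. This crosses membranes and takes up protons in lysosomes, raising their pH within minutes from below 5 towards 6 or above. The medium is an effectively inexhaustible supply, and 10–20 mM is the range routinely used to block lysosomal degradation.

Is that enough to give fourfold? Autophagosomes normally turn over within roughly an hour or a few, against your 48 h exposure. Cutting clearance to a quarter would approximately quadruple the pool with no change in formation. Neutralisation also preserves GFP fluorescence that acid would quench, making autolysosomes count as puncta. Agreement between the readouts, dose dependence and good viability are therefore all expected from a block. Ammonia can also stimulate autophagy, particularly at low concentrations, but these data cannot show that contribution.

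The rise is best explained by impaired lysosomal degradation, so measure flux before pursuing AMPK–mTOR or Beclin 1, especially as lysosomal disturbance can itself alter mTOR. Run vehicle and each dose with and without saturating bafilomycin A1, around 100 nM for the final 2–4 h, in infected and uninfected cells, and blot LC3-II and p62. Include an early time point, before the pool builds up. I expect p62 to accumulate and bafilomycin to add little at the higher doses. Only a larger bafilomycin-dependent increment than in vehicle would support increased flux and justify moving upstream.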